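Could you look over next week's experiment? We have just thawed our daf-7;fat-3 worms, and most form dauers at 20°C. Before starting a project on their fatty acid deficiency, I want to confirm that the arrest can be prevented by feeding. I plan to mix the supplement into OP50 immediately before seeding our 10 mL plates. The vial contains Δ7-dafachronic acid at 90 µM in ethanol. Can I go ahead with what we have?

Yes, use that vial. Chemical form becomes a concern when you replace a missing fatty acid by mixing it into bacteria at seeding. Free arachidonic acid, for instance, can give a false negative, so its methyl ester is the better reagent. Your compound is a steroid hormone that rescues this strain as the acid at nanomolar concentrations, so you have no reason to seek an ester.

1. Aim for 90 nM over the agar volume. Your stock is a thousand times stronger, so each 10 mL plate needs 10 µL.
2. Add that amount to one plate's share of OP50 and seed promptly. Prepare controls with 10 µL of ethanol.
3. Use 13 µM cholesterol throughout, since a tenfold excess can lower dauer formation on its own.
4. Place 80–100 eggs or L1 larvae on each plate and leave them at 20°C for 72 hours.
5. Compare the dauer fractions, and repeat on separate days.

A clear drop relative to ethanol will tell you that the arrest can be rescued. You can then keep this treatment as the positive control for your project.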